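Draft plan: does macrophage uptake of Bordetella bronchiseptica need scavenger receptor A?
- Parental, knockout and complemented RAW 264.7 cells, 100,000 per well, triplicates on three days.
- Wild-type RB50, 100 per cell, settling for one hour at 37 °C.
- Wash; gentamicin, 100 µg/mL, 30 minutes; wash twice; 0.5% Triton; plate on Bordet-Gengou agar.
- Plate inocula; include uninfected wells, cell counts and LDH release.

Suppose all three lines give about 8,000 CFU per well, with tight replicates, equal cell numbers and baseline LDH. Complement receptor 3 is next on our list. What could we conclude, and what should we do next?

Each well receives ten million bacteria, so 8,000 CFU is 0.08% of the inoculum, or about one bacterium per twelve macrophages. That could be real uptake. But the plate counts a bacterium released from a phagosome exactly as it counts one that sat on the cell surface or the plastic and survived gentamicin, and at this recovery a small surviving fraction could supply most of your colonies.

Some other explanations are already covered. RB50 can kill macrophages, which would let gentamicin in and flatten differences, but baseline LDH and equal cell numbers argue against that. Plated inocula account for dosing, and tight replicates over three days make it unlikely that noise hides a large effect. A constant extracellular background would also replicate tightly, though. Uninfected wells cannot reveal it, and complementation tells you little when there is no defect to restore.

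So much depends on whether thirty minutes of gentamicin kills nearly everything outside the cells. The concentration is high, but Bordetella adheres well, and attached, clumped or slowly growing bacteria need not die as quickly as dispersed, dividing ones. If a tenth of the inoculum remained after washing, 99% killing would leave 10,000 CFU with no uptake at all. I don't know that this is happening, but nothing in the plan excludes it. You could conclude only that losing the receptor does not change recovery in this assay, and a complement receptor 3 experiment would inherit the same ambiguity.

Before moving on, run the three lines with cytochalasin D or vehicle, keeping everything else the same. Blocking actin-dependent entry retains the surfaces on which outside bacteria might survive. If counts collapse and the drug-sensitive portion is equal across lines, scavenger receptor A is dispensable for uptake as measured here, and complement receptor 3 is a reasonable next target. If much of the count remains, leave the receptor question open and lengthen or strengthen the killing step until blocked wells fall well below vehicle wells, then repeat the comparison.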